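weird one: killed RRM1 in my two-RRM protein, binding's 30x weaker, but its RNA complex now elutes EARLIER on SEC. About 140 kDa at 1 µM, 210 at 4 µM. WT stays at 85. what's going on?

Your mutant is most likely self-associating, since its apparent mass climbs with concentration. I'd consider four causes:

1. RRM1, left without RNA, associates with other copies even though it is folded. This mechanism is unproven, but more plausible if RRM1 normally mediates dimerization.
2. The mutation has partly unfolded RRM1 and made it sticky, especially if you changed a buried residue. Try a gentler substitution at one exposed RNA-contacting position, though that can multimerize too, or delete the domain.
3. Several proteins are loading onto each RNA. With RRM1 disabled, RRM2 has a smaller footprint and less specificity, leaving room for extra copies. Shorter or excess RNA should suppress this.
4. RRM1 still binds weakly and bridges to a second RNA. Deleting it should remove the larger species.

Run the mutant without RNA at 1 and 4 µM first, alongside wild type and RNA alone. If it still shifts, the protein itself is responsible, and a thermal melt or CD will help check the fold. If it behaves normally, repeat with a severalfold excess of RNA, then with a minimal site. Record A260/A280, since extra protein per RNA lowers the ratio.

A dangling RRM1 could also cause earlier elution, but shape alone wouldn't explain the concentration dependence. SEC masses are only apparent, so use SEC-MALS if you need the stoichiometry.

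Hold off on attributing the whole 30-fold loss to RRM1 contacts, because multimers could tighten binding through avidity or weaken it by sequestering protein. Report apparent Kd values alongside the sizes, and cross-check with an RRM1 deletion verified to be monomeric.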